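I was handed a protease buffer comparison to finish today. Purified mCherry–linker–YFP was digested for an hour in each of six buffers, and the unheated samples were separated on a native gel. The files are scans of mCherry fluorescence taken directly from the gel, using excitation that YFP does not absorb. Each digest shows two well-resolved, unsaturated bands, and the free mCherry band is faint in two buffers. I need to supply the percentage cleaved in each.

Can I take those faint bands at face value? On an anti-mCherry Western I would hesitate, because free mCherry can be under-detected relative to the fusion and make cleavage look several times too low. There I would want a calibration, or a blot for the YFP half backed by an assay without transfer.

These scans, though, come from the gel itself. Nothing had to move onto a membrane, stay there, or bind an antibody. The proteins remain folded, and each molecule in either band carries one directly excited mCherry. I can reasonably expect equal signal per molecule, so the ordinary band ratio is the right calculation.

I will draw a box around each band, subtract the local background, and calculate f = P/(P + U), with P as free mCherry fluorescence and U as intact fusion fluorescence. Both values come from one lane, so small loading differences cancel. I need no correction factor or extra blot. I will report all six percentages and describe the two buffers with little product as giving poor cleavage.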